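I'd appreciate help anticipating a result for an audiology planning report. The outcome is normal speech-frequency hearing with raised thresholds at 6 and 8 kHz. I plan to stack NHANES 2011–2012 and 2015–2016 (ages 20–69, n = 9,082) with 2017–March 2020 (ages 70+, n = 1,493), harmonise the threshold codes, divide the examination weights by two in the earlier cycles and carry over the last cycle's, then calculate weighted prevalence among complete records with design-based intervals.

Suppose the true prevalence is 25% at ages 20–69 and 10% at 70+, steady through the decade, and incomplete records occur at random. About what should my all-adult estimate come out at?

The step most likely to have an unintended effect is the unequal treatment of the weights, which might appear to count older adults twice. Each earlier cycle's weights sum to the US population aged 20–69, so halving them yields one copy of that population, roughly 205 million. The 2017–March 2020 examination weights already yield one copy of the population aged 70-plus, roughly 33 million. Because the age ranges do not overlap, every adult is represented once. Drawing the older group from later years raises its share by a point or two, shifting overall prevalence by only about 0.2 to 0.3 points.

Dropping incomplete records also removes their weight, which could alter the age mix. Random losses leave that mix intact, and even an additional 20% loss among older adults would raise the estimate by only about 0.4 points. Code harmonisation adds no bias under the stated assumption, provided special codes are not read as decibels.

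Older adults will thus carry about 14% of the weight, giving 0.86 × 25% + 0.14 × 10%. The all-adult estimate should come out at about 23%, and the weighting is appropriate as planned.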